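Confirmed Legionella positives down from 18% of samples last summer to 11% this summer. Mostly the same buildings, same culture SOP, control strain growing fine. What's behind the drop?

My best bet is ordinary variation, possibly with real improvement where last year's positives prompted flushing or disinfection. With 100 samples each summer, 18% versus 11% is well within chance. You'd need roughly 200 or more each year for that gap to be persuasive.

Compare results building by building. A drop concentrated in remediated sites suggests real improvement. If it's spread everywhere, look for changes in mains disinfectant, occupancy or sampling, especially flushed samples replacing first draws.

A healthy control strain doesn't exclude poorer recovery unless it goes through the whole method quantitatively. If you've mainly lost low counts, check membrane and GVPC lot changes, overgrowth rates and proficiency results, then run a spiked sample.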